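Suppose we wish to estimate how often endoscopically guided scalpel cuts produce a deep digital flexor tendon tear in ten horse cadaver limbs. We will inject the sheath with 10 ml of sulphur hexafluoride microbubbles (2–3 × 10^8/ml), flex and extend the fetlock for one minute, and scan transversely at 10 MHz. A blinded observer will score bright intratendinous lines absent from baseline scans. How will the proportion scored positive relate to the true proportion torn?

I start with what would put a new bright line inside the tendon. These bubbles are a few micrometres across, too large to diffuse through intact, densely packed collagen, and a cadaver has no circulation to carry them in. A cut opening onto the sheath does offer a route, and a minute of flexion should work fluid into it.

Could the bubbles nevertheless make an intact tendon look torn? They will brighten its outline, and reverberation or off-axis echoes could project inward. To add even one false positive, though, an artefact would have to mimic a cleft in one of the probably few limbs where the scalpel missed. Reverberations generally parallel the bright surface and shift with the probe, whereas a filled cut stays in place and continues through neighbouring sections. Existing bright septa are covered by the baseline comparison. I expect little inflation from this source.

I also wonder about missed tears. The suspension is concentrated, so a thick pocket between probe and tendon could shadow it, and a shallow or tightly closed cut might admit little contrast. Each miss would cost ten percentage points. However, the fluid spreads through a long sheath and tends to collect in its recesses, leaving a thin film where the tendons are closely apposed. Probe pressure and a change of angle should usually give a usable view, and even a narrow bubble-filled cleft reflects strongly. Fresh cuts made from within the sheath are favourable targets, so I expect occasional misses at most.

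I therefore expect the proportion scored positive to be close to the true proportion torn, with any error more likely to be a slight undercount of shallow or shadowed cuts. The plan is reasonable, and opening the limbs afterwards would readily confirm the count.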